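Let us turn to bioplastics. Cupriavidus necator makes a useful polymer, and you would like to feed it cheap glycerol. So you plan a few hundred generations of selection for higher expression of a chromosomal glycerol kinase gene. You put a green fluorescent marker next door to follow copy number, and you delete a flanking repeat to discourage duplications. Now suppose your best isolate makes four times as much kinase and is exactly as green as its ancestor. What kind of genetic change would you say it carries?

The customary answer is a promoter mutation, reached by elimination, and its flaw is that you have counted the marker when you needed to count the kinase gene. A neighbor gains copies only if it lies inside the duplicated segment. A brighter marker supports amplification, but a steady one does not establish a single copy.

In E. coli selected on dilute galactose, the selected gene does amplify while the adjacent marker stays at its ancestral level. That happens even with a flanking repeat deleted, because the deletion makes amplification much rarer without ending it. The likely explanation is a duplication that needs no repeat and ends before the marker. Whether Cupriavidus does the same is unsettled, so treat it as possible.

The step that matters is qPCR on the kinase gene itself, which counts copies however they arose. Streak the population and pick a high-expression colony and a sibling that looks ancestral. Grow both overnight in the glycerol medium used for selection, and extract genomic DNA from them and from the single-copy ancestor. Run three technical replicates for the kinase gene and three for a reference well away on the same chromosome, outside the amplified region.

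You also need a genomic DNA dilution series for each primer pair. Plot Ct against log10 input, and take the efficiency, E, as 10^(−1/slope). Now apply the Pfaffl formula: copy number equals E_kinase^ΔCt_kinase divided by E_reference^ΔCt_reference, with each ΔCt being ancestor minus isolate. If both reactions double perfectly, and the kinase appears two cycles early while the reference does not move, you have four copies.

Dosage above the sibling and ancestor means you score amplification and retest every isolate with that phenotype. Sequence the promoter too. Sequencing alone would prevent a false call, but would leave a normal promoter unexplained. When both tests come back ancestral, search farther upstream or for changes acting in trans.

For your best isolate, then, order the two primer pairs and the sequencing, and write "single-copy promoter mutant" only once you have one copy and an altered promoter.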